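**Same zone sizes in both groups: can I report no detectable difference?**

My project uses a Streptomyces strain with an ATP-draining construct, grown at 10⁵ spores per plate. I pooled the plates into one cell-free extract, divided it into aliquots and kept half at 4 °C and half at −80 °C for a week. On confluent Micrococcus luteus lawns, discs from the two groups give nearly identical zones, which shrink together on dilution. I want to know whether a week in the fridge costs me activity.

**Best answer:** Yes, you can report that, and your ordinary disc assay is suitable.

Plating density becomes a concern when you compare living producer strains. A crowded control can begin making antibiotics, probably from starvation, and mask the benefit of an ATP drain. For that question you would start near 10³ spores per plate and check a range of densities yourself, because labs have had mixed results.

Your two groups, however, came from one cell-free extract. Whatever crowding did to the culture happened before you split the material, and no producer cells remain to switch on. The confluent Micrococcus is only the detector. There is no reason to regrow anything sparsely, so finish the comparison as usual.

1. Bring several aliquots from each storage temperature to room temperature and mix them well.
2. Make matching twofold dilution series and load equal volumes onto identical discs. Include a solvent-only disc to check that the solvent causes no inhibition.
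3. Place both groups on each indicator plate, keeping agar depth, indicator inoculum and incubation uniform.
4. Measure the diameters and fit d = a + b·log₁₀(C), where C is relative extract concentration. Check that the two lines are roughly parallel.
5. Take Δd as the refrigerated diameter minus the frozen diameter at matching dilutions. Relative activity is about 10^(Δd/b).
6. Calculate a confidence interval from the replicate aliquots and compare its lower limit with the smallest retained activity you would accept.

Your existing dilutions may already supply most of these numbers. Because the zones shrink together, the assay is responding to concentration and the agreement is meaningful. If the interval is narrow enough, state that a week at 4 °C caused no detectable loss of activity against this indicator relative to frozen storage, and carry on using the fridge.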